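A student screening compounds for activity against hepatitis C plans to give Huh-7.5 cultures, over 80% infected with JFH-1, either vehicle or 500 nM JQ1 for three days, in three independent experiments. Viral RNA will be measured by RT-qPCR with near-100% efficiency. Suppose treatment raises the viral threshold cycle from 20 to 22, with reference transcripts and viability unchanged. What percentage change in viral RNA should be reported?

At near-100% efficiency, each cycle represents a doubling, so a two-cycle delay with unchanged references leaves one quarter as much viral RNA. Even at 90% efficiency, the reduction would be about 72%, so small efficiency errors hardly matter. Cycles 20 and 22 should also be comfortably within the quantitative range.

I would consider whether starting with mostly infected cultures leaves enough time to see an effect, since existing RNA has to turn over. Taking a rough half-life of 12 to 24 hours once replication stops, three days allows three to six half-lives, enough for an 8- to 64-fold fall. Your fourfold difference fits within that window. With few cells left to infect, the assay mainly reports on established infection and could miss an entry inhibitor, but that does not distort the measured difference.

JQ1 also inhibits BET proteins and changes many host transcripts, so its effect need not run through c-Myc. That would matter for a claim about mechanism, but it does not alter the percentage. Cell loss or a general fall in RNA is an unlikely explanation with viability and reference transcripts unchanged.

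You should report a 75% reduction in viral RNA relative to vehicle after three days with 500 nM JQ1. The ΔΔCt is 2, so relative abundance is 2 to the power of −2, or 25% of control.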